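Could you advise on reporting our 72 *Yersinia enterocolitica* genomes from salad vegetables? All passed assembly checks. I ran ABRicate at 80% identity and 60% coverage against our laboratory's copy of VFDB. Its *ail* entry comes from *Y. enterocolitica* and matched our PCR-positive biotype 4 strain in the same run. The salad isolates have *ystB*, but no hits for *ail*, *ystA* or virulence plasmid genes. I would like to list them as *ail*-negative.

Go ahead and list them that way. These settings can miss every *Y. enterocolitica ail* carrier while finding other genes, apparently when the database represents *ail* only with another species' version. That situation calls for a same-species control and annotation before reporting absence.

Your reference already comes from *Y. enterocolitica*, and it recovered a known carrier under identical conditions, so that concern does not apply. The other markers also agree. Report that *ail* was not detected in the 72 genomes, and give the database version, reference source, thresholds and biotype 4 result.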